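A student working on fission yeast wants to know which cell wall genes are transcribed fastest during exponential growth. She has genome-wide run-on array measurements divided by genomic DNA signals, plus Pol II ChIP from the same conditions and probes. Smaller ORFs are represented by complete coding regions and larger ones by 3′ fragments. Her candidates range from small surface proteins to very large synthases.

**1. How are these signals produced?**

Engaged polymerases extend RNA with labeled nucleotides, and that RNA hybridizes to the probes. Labeling can favor 3′ ends, an effect genomic DNA cannot reveal. ChIP measures bound polymerase without this labeling step.

**2. Why might aligning the two probe groups be insufficient?**

In budding yeast, run-on signal declines with length more steeply than ChIP signal within each group. Closing the gap between groups preserves that excess, which would favor her small genes over the synthases. The evidence comes from one platform, so she must look for it in her own species.

**3. What should she calculate?**

She converts both log2 datasets to z-scores over all shared genes and fits lowess curves against ORF length, separately for each assay and probe group. Assuming ChIP's trend is real, bias equals the run-on curve minus the ChIP curve. Matching curves need no correction. Otherwise, she ranks by (run-on z − bias) × SD + mean, where SD and mean are the standard deviation and mean of her original log2 run-on values.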